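Staining for c-fos is meant to identify activated neurons. In mouse hunger neurons, however, an engineered Gs-coupled receptor can promote prolonged feeding without detectably inducing it. The reason is unknown, but staining for phosphorylated CREB, another signalling marker, shows that the receptor works.

Staining for the copper pump ATP7A is meant to show its presence, but succeeds mainly when the protein clusters in the Golgi. Dispersed protein needs a blot. Each stain overlooks positives that lack one further property.

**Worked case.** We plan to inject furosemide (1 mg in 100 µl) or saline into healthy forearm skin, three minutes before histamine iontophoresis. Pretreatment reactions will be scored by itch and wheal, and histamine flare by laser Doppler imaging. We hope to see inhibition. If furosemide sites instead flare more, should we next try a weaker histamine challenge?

The pretreatment scores have further requirements too: sensation and fluid leakage. Like the unstained pump, vasodilation could be present but unrecorded, perhaps caused by weak nociceptor activation. Weakening the challenge would only increase its share of the signal.

Here no new detector is needed, just additional scans. Without itch or wheal, saline produces about 3 cm² of flare, and this dose can add 3–4 cm². Because experience varies between laboratories, image both injections alone, beforehand and every minute through the usual observation period. If furosemide's excess alone resembles its excess with histamine, the enlargement should not be reported as sensitisation.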